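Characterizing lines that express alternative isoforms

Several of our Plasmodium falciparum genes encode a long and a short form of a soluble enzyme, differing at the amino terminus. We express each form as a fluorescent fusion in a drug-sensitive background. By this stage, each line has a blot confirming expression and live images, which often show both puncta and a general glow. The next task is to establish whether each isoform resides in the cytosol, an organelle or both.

Use KAE609 followed by saponin to release the cytosol, and assign locations from the 1 µM condition.

1. Grow synchronized cultures to 30–34 h in normal-sodium medium. Rings and parasites adapted to low sodium resist sensitization, and high doses are not known to overcome this.
2. Qualify the saponin, because lots differ. It must extract aldolase from drug-exposed trophozoites and spare vehicle controls.
3. Dose about ten million infected cells per tube with vehicle, 100 nM or 1 µM for 2 h. **Never omit the highest dose.** A concentration scaled from the growth EC50 may be ten to a hundred times too low, leaving a cytosolic isoform in the pellet even when aldolase has cleared.
4. Add saponin to 0.05% with the drug still present, then give two PBS washes to remove freed protein.
5. Solubilize in 2% SDS and load equal parasite numbers so that lanes are comparable. Detect the fusion, aldolase and EXP2, which tracks membrane recovery.
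6. If treated pellets contain aldolase, revisit steps 1 and 2 first, as extra drug may fix neither fault. A clean aldolase lane is required but does not prove that your isoform could escape.
7. Express each treated fusion/EXP2 ratio as a fraction of the vehicle ratio. Complete loss supports a cytosolic assignment, whereas persistence at 1 µM points to an organelle or membrane. A continuing decline means cytosol may remain, so seek a plateau with more doses before recording percentages.
8. Where possible, run a leaderless form and insist on its full release. Our dose derives from one enzyme and needs rechecking, especially for large complexes, resistant lines and other organelles than those below.
9. Check soluble luminal markers, and view unfixed extracted cells on poly-lysine within about 15 minutes alongside organelle markers. EXP2 establishes neither organelle integrity nor identity. The glow should disappear, while mitochondrial and apicoplast puncta can persist.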